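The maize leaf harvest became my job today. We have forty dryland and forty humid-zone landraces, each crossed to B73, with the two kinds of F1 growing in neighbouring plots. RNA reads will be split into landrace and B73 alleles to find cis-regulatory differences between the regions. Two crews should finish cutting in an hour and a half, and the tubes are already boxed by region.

Two alleles in one cell can react differently to changing light and heat, so their ratio depends on when I cut. Even ninety minutes can move more genes than region does, possibly hundreds. Emptying one box before the other would leave a confounded comparison that I would have to resample.

I am therefore reboxing the tubes so that each crew alternates regions, writing down order, time and plot. My precision-weighted model will be log2(landrace/B73) = region + block + crew + cubic order within crew. Counting order-responsive genes will show how much our own field drifts.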